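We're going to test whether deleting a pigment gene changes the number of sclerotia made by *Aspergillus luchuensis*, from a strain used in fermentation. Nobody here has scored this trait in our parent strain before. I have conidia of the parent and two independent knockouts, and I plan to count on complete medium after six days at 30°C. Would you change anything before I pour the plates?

You don't yet know that your parent makes sclerotia on those plates, and if it doesn't, any defect will be invisible. In *A. niger*, malt extract agar with 1% (v/v) Triton X-100 induces them, although bench experience finds the detergent ineffective in complete or minimal medium. It is unproven in your species, so first grow the parent on malt extract agar with and without Triton, using 25–100 conidia per plate at 30°C. Look on days 6 and 14. If only Triton gives sclerotia, compare the knockouts on those plates, with the parent alongside.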